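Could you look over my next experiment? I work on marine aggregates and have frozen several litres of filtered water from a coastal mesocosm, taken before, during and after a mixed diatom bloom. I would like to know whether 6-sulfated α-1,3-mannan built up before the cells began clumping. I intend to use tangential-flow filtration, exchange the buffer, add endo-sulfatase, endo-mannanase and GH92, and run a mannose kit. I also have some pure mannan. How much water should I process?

About 200 mL can be enough from a productive culture, but bloom water may be much more dilute, so pilot a litre from the peak. Volume matters less than preparation, though. Your filter will collect all the large polymers together, and these enzymes can be wholly inactive in unfractionated diatom exudate. You could get a flat time course from water containing plenty of mannan.

1. Put the water through an anion-exchange column before any enzyme touches it. Elute the pilot in NaCl steps up to 5 M and hydrolyse a little of each with acid to locate the mannose. If it comes off near 2 M, use a 1.35 M wash and 2.5 M elution for the series. Desalt afterwards.

2. Incubate with 0.01–0.1 mg/mL of each enzyme in 10 mM MOPS (pH 7.5), 0.5 M NaCl and sea salts, which provide calcium. Prepare a heat-killed enzyme control for every date.

3. Swap the kit for a reducing-sugar assay such as PAHBAH, because your three enzymes mainly liberate mannose-6-sulfate. To keep the kit, add a second sulfatase that acts on this monomer.

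4. Deduct the control and use digests of your pure mannan as standards. Pass a known quantity through the column too, expecting to lose about a fifth. Divide the mass in each eluate by the recovered fraction and by the water volume.

5. Challenge every negative by adding the same dose of mannan to the cleaned sample and to plain buffer. A weaker rise in the sample means you should purify again.

Call a date "not detected" only when it passes all of this, and otherwise leave it inconclusive. Support for the cleanup is limited and comes from cultures, so the spikes are your evidence that it works in bloom water. Bear in mind that a mixed community may also make mannans these enzymes cannot cut.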